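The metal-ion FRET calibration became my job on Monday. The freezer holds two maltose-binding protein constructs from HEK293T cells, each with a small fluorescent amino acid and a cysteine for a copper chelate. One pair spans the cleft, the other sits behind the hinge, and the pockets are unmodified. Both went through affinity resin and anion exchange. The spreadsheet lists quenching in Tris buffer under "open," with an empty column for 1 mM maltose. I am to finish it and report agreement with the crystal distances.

An unmodified pocket in protein made by HEK293T cells is what catches my eye. I should expect these stocks to be closed already, holding something from the host. It might be glycogen, though the ligand has not been identified and the evidence is sparse. Two columns are no reassurance, because this ligand apparently stays bound through purification that would strip away maltose.

If so, the column headed "open" is off by the whole motion, perhaps 8 Å too short across the cleft and 4 Å too long behind the hinge. I can check today by adding maltose. If both pairs match the closed structure and neither moves, I will suspect an occupied pocket before I blame the copper labeling.

Unless they switch fully, I will remake both with W340A so that they can open. That puts the Kd around 280 µM, so I will change the second column to 10 mM, where 10/(0.28 + 10) gives 97% occupancy. The heading "open" goes back only when a titration drives the pairs in opposite directions to plateaus near the predicted values.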